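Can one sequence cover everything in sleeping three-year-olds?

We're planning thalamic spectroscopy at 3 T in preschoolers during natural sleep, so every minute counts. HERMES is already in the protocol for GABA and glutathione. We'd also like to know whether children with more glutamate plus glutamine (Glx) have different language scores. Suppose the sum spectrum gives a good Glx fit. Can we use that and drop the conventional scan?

Best answer: Keep the conventional scan, because a good fit doesn't show that two methods rank children alike. In adolescents and young adults at 3 T, neither HERMES sum nor GABA difference Glx reliably ranks people as short-echo-time PRESS does, and rescaling can't reorder them. In the thalamus of sleeping preschoolers, the sum can track PRESS, but that evidence is thin and the values stay offset.

You might wonder why the older group shows the mismatch. Possibly the two echo times pick up different blends of glutamate, glutamine and overlapping signals. Or real differences between people might be small compared with the error in each measure. You needn't resolve that to choose a protocol.

Labs get differing results, so collect both scans in the same voxel and calculate each HERMES estimate's Spearman correlation with PRESS, with confidence intervals. If the sum's is convincingly strong, you can use it for ranking, though not for absolute values. For now, budget about two minutes, plus setup and a water reference, and let PRESS answer your language question.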